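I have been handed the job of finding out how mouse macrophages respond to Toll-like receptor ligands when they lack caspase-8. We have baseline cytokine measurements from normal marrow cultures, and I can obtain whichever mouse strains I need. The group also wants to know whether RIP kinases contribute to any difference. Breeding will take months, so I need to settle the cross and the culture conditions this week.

I should grow Casp8 flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF and leave necroptosis unblocked. Removing Ripk3 or adding necrostatin-1 throughout would mute the response I'm after.

A null allele tempts me, but flox/null marrow in L929 medium has failed to give deleted macrophages. Needing just one excision may kill progenitors early, so I would end up growing the cells Cre missed.

That explanation is unproven, and other labs' experience is mixed. I'll first check yield, PCR and immunoblot in differentiated cells against Cre-negative littermates.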